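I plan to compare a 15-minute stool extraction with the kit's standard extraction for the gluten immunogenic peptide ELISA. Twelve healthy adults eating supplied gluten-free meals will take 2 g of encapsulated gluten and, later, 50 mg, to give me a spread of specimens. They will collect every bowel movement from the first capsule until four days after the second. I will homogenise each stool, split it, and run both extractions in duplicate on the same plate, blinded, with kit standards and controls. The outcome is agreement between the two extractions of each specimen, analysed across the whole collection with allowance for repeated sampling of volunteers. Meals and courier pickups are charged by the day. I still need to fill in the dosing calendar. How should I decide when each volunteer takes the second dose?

Each comparison is between two portions of one homogenised stool, so both extractions see the same peptide whichever capsule it came from. If the 2 g dose is still passing when the 50 mg arrives, the concentration changes, but the pairing holds. I would need a washout to attribute excretion to a dose or to estimate detection after 50 mg, and I am doing neither.

Could overlap hide a weakness in the short extraction? Fifteen minutes might release the readily soluble peptide and leave behind some that is trapped in solids. But that should depend mainly on stool consistency and concentration, and it would appear as disagreement between the portions, which is what I am measuring. Patchiness from two doses sharing a stool is dealt with by homogenising, and the analysis already allows for related specimens from one volunteer.

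What timing does affect is how many specimens give usable numbers. Stools below the quantification limit by both methods say little about quantitative agreement. A few negatives are useful, but waiting for everyone to clear would buy more of them at the full daily price of meals and couriers. Confirming clearance would also add days while I waited for assays.

The opposite risk is losing the low end because the large dose swamps the small one. With transit commonly taking a day or two, and sometimes longer, doses on consecutive days could largely end up in the same stools. A two-day gap should tend to put the small dose into the declining tail of the large one. That tail should itself supply middling and low concentrations, and collecting every movement means I will catch them. Someone with slow transit may stay high for most of the collection, but I need the spread across twelve people, not within each.

I am confident that overlap does not invalidate the comparison, and less sure of the exact gap that gives the best spread for the money. I will give everyone the 50 mg dose 48 hours after the first, without testing for clearance, and collect for the planned four further days, making six days in all.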